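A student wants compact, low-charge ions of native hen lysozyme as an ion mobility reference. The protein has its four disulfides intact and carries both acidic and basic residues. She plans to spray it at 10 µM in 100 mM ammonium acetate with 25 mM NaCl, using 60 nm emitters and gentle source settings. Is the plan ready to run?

Model answer: Sodium chloride might be expected to ruin the spectrum, but emitters narrower than 100 nm tolerate this amount.

The salts do outnumber the protein enormously, and at that ratio a supporting ingredient can reshape a sample through weak interactions. In disordered proteins gathered up by attraction between oppositely charged regions, screening produces extended, more highly charged ions, whatever sodium adducts form.

This needs a chain that is free to open. Native lysozyme is held by a packed hydrophobic core and four covalent cross-links, and stays folded at this ionic strength. Salt can even make folded proteins appear slightly more compact.

The plan is therefore ready. She should use the stated buffer, record mobility for each charge state, and choose an intense, compact, low-charge ion as her reference.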